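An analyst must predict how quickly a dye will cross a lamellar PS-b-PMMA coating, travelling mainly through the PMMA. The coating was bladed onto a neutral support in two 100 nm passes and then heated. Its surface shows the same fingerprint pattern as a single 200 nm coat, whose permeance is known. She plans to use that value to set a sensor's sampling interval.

Begin with the transport relation. Permeance is approximately KDf/(τL), where K is the partition coefficient, D is diffusivity in PMMA, f is the connected PMMA fraction, τ is the tortuosity factor and L is thickness. Borrowing the known value assumes that f and τ match.

Those terms depend on how the domains grew. Blade coating can preserve the lower layer. During heating, local segregation is faster than mixing across the film, and it hinders subsequent mixing. Each layer thus apparently develops its own pattern, which can persist. Both may have vertical lamellae while their in-plane directions cross.

For two unrelated patterns, each with PMMA fraction φ, the PMMA contact area is φ², compared with φ for perfect registry. At φ = 0.5, contact is halved before any rearrangement. This is a geometric idealization, and permeance need not fall in proportion.

She should therefore confirm additive thicknesses, establish how one 100 nm coat orders, and inspect the junction in oxide-infiltrated cross-sections. If the lamellae cross, she should measure the stack's own permeance before choosing an interval.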